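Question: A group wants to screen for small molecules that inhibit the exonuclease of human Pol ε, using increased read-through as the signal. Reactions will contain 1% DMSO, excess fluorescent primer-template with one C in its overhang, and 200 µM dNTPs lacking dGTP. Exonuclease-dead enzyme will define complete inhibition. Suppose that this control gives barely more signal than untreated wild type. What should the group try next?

Model answer: The screen detects editing indirectly, through the fate of errors at a single kind of site. Such a readout has a useful range only when those errors are normally corrected. If they survive anyway, the signal is near its ceiling before anything is inhibited.

Untreated wild type sets the baseline here, and at template C it can bypass about as efficiently as exonuclease-dead enzyme. The main insertion is A, which may be poorly proofread, although the mechanism is uncertain. Even a perfect inhibitor would then be missed, or the group might blame the solvent for killing the exonuclease. This behaviour is not seen consistently across laboratories, so they should verify it.

They should first confirm that wild type excises a mismatched primer end in their buffer without dNTPs. Next they should compare the C substrate with others bearing a single A, G or T, omitting dTTP, dCTP or dATP respectively. The remaining nucleotides should stay at 200 µM, with DNA in several-hundredfold excess over activity-matched enzymes. Screening should begin only on a substrate where the exonuclease-dead control clearly exceeds untreated wild type.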